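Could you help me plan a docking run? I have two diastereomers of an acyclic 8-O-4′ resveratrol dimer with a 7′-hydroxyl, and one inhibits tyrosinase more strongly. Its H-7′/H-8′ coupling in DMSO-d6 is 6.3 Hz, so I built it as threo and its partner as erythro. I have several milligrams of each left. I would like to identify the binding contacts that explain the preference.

Recheck the labels before docking, because your models could be swapped. In DMSO-d6, both isomers couple at roughly 6 Hz, and ROE cannot distinguish them either. Record their carbon spectra under identical conditions and locate C-7′ and C-8′ by HSQC and HMBC. The compound with both signals about 0.5–1 ppm further downfield is provisionally threo. Then read the H-8′ doublets in acetone-d6, where threo should give about 7 Hz and erythro just under 6 Hz. If both tests agree, dock both enantiomers of each assigned diastereomer. Otherwise, keep any stereochemical explanation tentative.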